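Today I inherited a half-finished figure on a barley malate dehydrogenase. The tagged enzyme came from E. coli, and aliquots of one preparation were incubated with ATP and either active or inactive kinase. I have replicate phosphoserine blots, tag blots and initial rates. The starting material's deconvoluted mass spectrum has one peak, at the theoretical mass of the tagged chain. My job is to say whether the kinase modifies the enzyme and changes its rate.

Can I trust the inactive-kinase sample as my baseline? I could not if the bacteria had already phosphorylated the enzyme, since that could conceal the kinase's effect. I would then need to strip the phosphate, restore it with kinase, and compare both states with the original. But this preparation has its theoretical mass, with no peaks at 80 Da increments, so there is nothing to strip.

I will analyze the data as they stand, dividing phosphoserine signal by tag signal and rate by enzyme amount, then comparing active with inactive kinase across replicates.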